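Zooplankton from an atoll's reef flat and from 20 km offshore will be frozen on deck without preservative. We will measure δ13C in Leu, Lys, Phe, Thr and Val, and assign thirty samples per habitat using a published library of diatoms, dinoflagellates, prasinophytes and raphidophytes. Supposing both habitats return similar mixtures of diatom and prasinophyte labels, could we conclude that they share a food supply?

Reviewer's response: Carbon from fixatives is a common objection, but freezing alone introduces none.

My concern is that a finding of no difference would come from a reduced version of an established test. Discarding one input can leave two categories occupying the same region, whereupon samples from either are scattered across both. Unlike populations then look alike.

The missing input is isoleucine, and the categories are the two you expect to see. Similar mixtures could thus arise even if reef animals depended on diatoms and offshore animals on prasinophytes. They would not establish a shared supply.

Without Ile these cultured groups overlap, whereas leaving out Lys preserves the separation of all four. The error rate is unreported and the evidence comes from one library, so obtain your own by cross-validating the five- and six-acid models, each centred afresh, and examining this pair. Add Ile to the analytical request. If that is impossible and the pair merges, abandon source assignment for this question and compare individual centred amino acids between habitats, looking for higher Phe and lower Thr and Lys on the reef.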